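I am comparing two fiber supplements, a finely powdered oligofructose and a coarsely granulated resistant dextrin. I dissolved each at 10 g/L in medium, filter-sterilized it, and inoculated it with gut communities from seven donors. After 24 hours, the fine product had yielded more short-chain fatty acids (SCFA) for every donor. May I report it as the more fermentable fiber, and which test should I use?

Both products were dissolved and filtered, so their grain sizes vanished before inoculation. When solids remain in a fed culture, even inert ones can modestly raise SCFA, especially fine ones. That situation calls for beads of varied size and mass in medium with fermentable carbon, as labs disagree and the effect needs checking locally. Your tubes contain no supplement particles, so proceed as usual. Run a paired t test across the seven donors, give the mean difference and confidence interval, and report oligofructose as more readily fermented under these conditions.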